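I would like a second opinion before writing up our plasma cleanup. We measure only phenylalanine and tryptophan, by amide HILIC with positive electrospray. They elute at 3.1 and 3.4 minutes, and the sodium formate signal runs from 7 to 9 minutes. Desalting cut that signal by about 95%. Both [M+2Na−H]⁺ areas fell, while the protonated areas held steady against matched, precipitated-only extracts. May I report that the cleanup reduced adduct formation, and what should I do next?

Yes, you may. Adduct areas can mislead for polar amino acids eluting after sodium, where desalting may relieve so much suppression that the adduct peaks grow. Your two compounds elute several minutes before sodium arrives, so its band is not suppressing them, and a decrease is what you should expect. Their steady protonated areas also argue against losses during cleanup. Tabulate both ion areas for each preparation, calculate the percentage drop in adduct area and report it as reduced adduct formation. Then continue with your normal calibration using the protonated ions.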